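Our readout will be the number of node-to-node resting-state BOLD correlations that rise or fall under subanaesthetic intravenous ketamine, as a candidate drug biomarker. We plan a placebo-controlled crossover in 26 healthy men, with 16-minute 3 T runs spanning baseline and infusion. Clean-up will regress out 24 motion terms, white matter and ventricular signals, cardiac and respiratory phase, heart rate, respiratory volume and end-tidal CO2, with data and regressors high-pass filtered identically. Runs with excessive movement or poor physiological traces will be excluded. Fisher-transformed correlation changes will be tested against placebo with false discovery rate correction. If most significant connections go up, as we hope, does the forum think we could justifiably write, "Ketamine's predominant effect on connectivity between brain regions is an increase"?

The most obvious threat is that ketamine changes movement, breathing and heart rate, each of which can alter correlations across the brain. Every defence in the plan relies on motion estimates, external recordings or tissue averages, so the issue is whether artefact that none of them tracks could decide the majority. Two nodes with one unit of shared variance and three units each of private variance correlate at 0.25. If the drug halves the shared neural part, that falls to 0.14, but one unit of leftover common artefact lifts it to 0.33. A true decrease would be counted as an increase, with nothing in the placebo session to offset it.

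Those numbers are only illustrative, and no calculation says whether real residues are so large. That knowledge is empirical: ketamine changes that are mostly upward after tissue or physiological regression can become mostly downward after spatial independent component analysis (ICA) is used to remove structured noise. Residual artefact is a plausible explanation, although ICA may also strip out neural signal.

The hoped-for count would therefore not justify the sentence. I recommend analysing the same runs with and without ICA noise removal, retaining the physiological terms in both, and reporting increases, decreases and their overlap. A control with equally many phase-randomised regressors will show whether lost degrees of freedom account for a discrepancy. Only changes that keep their direction across pipelines should be offered as a robust biomarker.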